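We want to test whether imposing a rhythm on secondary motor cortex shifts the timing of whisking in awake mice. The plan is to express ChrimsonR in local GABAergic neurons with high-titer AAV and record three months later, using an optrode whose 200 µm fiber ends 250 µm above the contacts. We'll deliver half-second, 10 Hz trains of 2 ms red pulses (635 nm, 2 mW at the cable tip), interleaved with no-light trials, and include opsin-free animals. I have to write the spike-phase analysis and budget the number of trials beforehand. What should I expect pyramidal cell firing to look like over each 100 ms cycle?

Does a 2 ms pulse give a similarly brief inhibition? No. ChrimsonR closes over roughly 15 ms or more, so its current outlasts the light. The tidy expectation is a short pause, then recovery or rebound well before the next pulse. I need to ask whether that holds at this strength.

How strong is the drive? Two milliwatts over a 200 µm core is about 64 mW per square millimetre, before coupling losses. Red light travels well over 250 µm of cortex. Three months of high-titer expression should also make the cells very sensitive. With a large photocurrent, even the decaying tail can hold interneurons above threshold. Each pulse could then evoke a burst lasting tens of milliseconds. GABA-A inhibition follows, slower GABA-B inhibition may accumulate, and silenced pyramidal cells stop exciting one another. Together these could fill most of the cycle.

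Could heat or seeing the light explain such a change? Heating should be slight at a 2 percent duty cycle. The opsin-free mice cover visual responses and light artefacts. But what else separates light from no-light trials? Mean firing probably does, by a lot. A whisking shift could then reflect half a second of cortical suppression rather than an imposed rhythm. Sparse spikes would also inflate ordinary phase-locking values relative to baseline.

My expectation is a fall within a few milliseconds, near silence through much or all of each cycle, and at most a weak late recovery. Any clear rebound may wait until the train ends. I am moderately confident, since expression and interneuron recruitment are unknown.

I would analyse absolute firing rate by phase, using pairwise phase consistency only where spikes suffice. Before fixing trial numbers, I would run a pilot at three months and lower the power until firing recovers between pulses. I would budget from those spike counts, because a unit suppressed to 0.2 Hz needs 1,000 trains to yield 100 spikes.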